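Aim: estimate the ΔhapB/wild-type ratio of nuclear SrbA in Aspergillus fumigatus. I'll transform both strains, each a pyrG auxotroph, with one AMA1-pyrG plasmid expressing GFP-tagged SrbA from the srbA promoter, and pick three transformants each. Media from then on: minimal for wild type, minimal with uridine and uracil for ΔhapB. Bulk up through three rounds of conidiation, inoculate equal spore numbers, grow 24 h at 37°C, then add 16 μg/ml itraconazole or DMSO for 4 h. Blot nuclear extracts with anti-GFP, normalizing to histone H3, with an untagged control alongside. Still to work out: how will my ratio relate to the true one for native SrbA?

The GFP ratio can stand in for native SrbA only if both cultures carry similar amounts of the tagged gene per nucleus. AMA1 plasmids are multicopy and vary between transformants, but using one construct might be expected to make dosage roughly cancel. That requires equal selection, which these media do not provide. The wild type on minimal medium needs the plasmid's pyrG to grow, whereas ΔhapB supplied with uridine and uracil can do without it.

AMA1 plasmids segregate unevenly and are readily lost without selection, especially through conidiation, because each spore receives a single nucleus. Plasmid-free wild-type spores cannot grow in the next round, but plasmid-free ΔhapB spores grow and produce more of their kind. After three rounds and a further 24 h, most ΔhapB nuclei will probably lack the plasmid. Equal spore numbers do not correct this, and neither does H3, since those nuclei contribute histone without GFP. As a rough illustration, retaining a tenth of the wild-type dosage would turn a true threefold increase into a ratio of 0.3. All three transformants would share the bias, and the untagged control would not reveal it.

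Multiple promoter copies and extra SrbA could also distort regulation, since SrbA activates its own expression. This might alter the size of a real difference, but is probably secondary to plasmid loss.

The measured ratio will therefore most likely fall far below the true one, with both itraconazole and DMSO, and the ΔhapB band may be barely detectable. A real increase could appear as a decrease. Keep both strains without uridine and uracil from transformation onward, since the plasmid complements the auxotrophy, and check dosage in the harvested mycelium by qPCR of GFP against a single-copy gene. For the closest estimate of native SrbA, tag the endogenous locus or use an anti-SrbA antibody, growing both strains in the same medium.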